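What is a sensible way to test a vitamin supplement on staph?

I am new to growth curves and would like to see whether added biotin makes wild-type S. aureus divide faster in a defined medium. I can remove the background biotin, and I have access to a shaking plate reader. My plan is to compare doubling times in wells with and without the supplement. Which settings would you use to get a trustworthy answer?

Most people would set the reader to 37°C, since that is where S. aureus grows best. Unfortunately, that setting can make a useful supplement look useless. The known case is wild-type JE2 in biotin-depleted Tris minimal succinate medium. Give it 4 nM biotin at 37°C and you detect no rise in growth rate. Give it the same amount at 30°C and each doubling takes about a third less time.

So start at 30°C. Wash an overnight culture once, dilute it to OD600 0.0001 in your depleted medium, and compare 0 with 4 nM biotin. Use 500 µL per well in a shaken 48-well plate and take a reading every quarter of an hour. Let it go for up to 40 hours, because growth is slow.

Different labs get different answers here, and your strain or medium may behave differently too. Check by putting the same inoculum through both doses at 37°C as well, with triplicates throughout. If the warm curves overlap, let the 30°C comparison decide whether you report a benefit.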